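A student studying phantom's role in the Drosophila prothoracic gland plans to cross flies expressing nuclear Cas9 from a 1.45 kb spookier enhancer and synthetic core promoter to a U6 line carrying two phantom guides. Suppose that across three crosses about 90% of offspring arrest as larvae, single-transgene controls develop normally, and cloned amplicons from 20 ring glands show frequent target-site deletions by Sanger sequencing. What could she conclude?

Arrest appears only when Cas9 and the guides are combined, so neither Cas9 toxicity nor either insertion alone explains it. The deletions show that the intended locus is cut in ring glands, and the phenotype fits phantom's established role in ecdysone synthesis.

Because U6 supplies guides everywhere, tissue specificity rests on the enhancer, and stray Cas9 could edit the brain or other tissues. To change the conclusion, though, leakage would have to disable both alleles in many cells of another tissue that needs phantom for larval development. Larval spookier activity and phantom expression are both strongly concentrated in the prothoracic gland, so occasional edits elsewhere are an implausible cause of 90% arrest. Sequencing brain DNA would be needed only to support a claim that editing is absent there.

Off-target cutting is also not excluded by single-transgene controls, but it would have to efficiently disrupt another gene that gives the same expected phenotype. With frequent on-target deletions already shown, that is much the less likely explanation.

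She can reasonably conclude that the system efficiently mutates phantom in the ring gland and that phantom is required in the prothoracic gland for larval development, most likely through ecdysone production. Rescue by feeding 20-hydroxyecdysone would confirm the hormone deficiency. Clone frequencies should not be read as the fraction of null cells, since ring glands include other cell types and prothoracic cells are polyploid. The roughly 10% that escape are consistent with mosaic or function-preserving edits.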